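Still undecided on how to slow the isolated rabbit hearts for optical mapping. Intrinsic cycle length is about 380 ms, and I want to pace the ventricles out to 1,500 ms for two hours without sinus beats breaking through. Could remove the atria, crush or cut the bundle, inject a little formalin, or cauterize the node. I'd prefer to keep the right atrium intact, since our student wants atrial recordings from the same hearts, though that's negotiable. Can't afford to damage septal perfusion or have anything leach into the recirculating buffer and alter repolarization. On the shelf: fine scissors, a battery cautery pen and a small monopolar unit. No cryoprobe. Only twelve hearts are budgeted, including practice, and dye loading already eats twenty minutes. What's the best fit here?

The battery cautery pen fits best, since it makes a shallow lesion with nothing to leach out. Formalin can spread, and cutting the bundle risks septal vessels.

Before dye loading, I'd make a small right atriotomy away from the sinus node and crista terminalis. I'd blot the apex of Koch's triangle dry, since buffer quenches the tip, then touch it for one to two seconds, repeating until the ECG shows dissociation. Dye loading doubles as the check for recovery. Two hearts should cover practice, with a focal crush as the fallback.

The catch is that ventricular escape may outrun 1,500 ms pacing, and removing the atria won't fix that. If it does, I'd add one touch toward the His bundle, then accept the longest cycle length that captures cleanly.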